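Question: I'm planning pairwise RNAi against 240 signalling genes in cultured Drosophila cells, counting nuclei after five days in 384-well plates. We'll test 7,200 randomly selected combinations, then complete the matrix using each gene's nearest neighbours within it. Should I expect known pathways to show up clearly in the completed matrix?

Best answer: You are asking an algorithm to compare subjects that have mostly taken different tests. Only tests taken by both count towards similarity, and random allocation makes those disappear much faster than the measurements themselves. With few left, the apparent best match is probably often an accident.

You cover a quarter of the 28,680 combinations, so two genes share a sixteenth of their possible partners, about 15. I'd suspect that strong modules will survive while subtler pathways look fragmented, which you could mistake for biology.

There may be a better use of those wells. In yeast maps that are at least half unmeasured, testing a random reference panel against all genes can yield more accurate imputation than spreading pairs around. The evidence across labs is inconsistent, and fly cells may differ. Find a dense fly RNAi matrix, repeatedly hide 75% under each scheme, and run your own algorithm on both. Should the panel win, choose 31 genes at random and combine each with every other gene. Those 6,944 combinations roughly double the overlap, and leave 256 random combinations outside the panel as an untouched test set.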